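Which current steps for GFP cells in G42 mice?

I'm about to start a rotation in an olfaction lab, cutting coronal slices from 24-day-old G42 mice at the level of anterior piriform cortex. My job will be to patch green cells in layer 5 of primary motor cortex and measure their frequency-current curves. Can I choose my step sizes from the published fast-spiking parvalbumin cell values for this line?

Yes. Those values mislead when you record G42 cells in anterior piriform cortex or the endopiriform area of young mice, where they have high input resistance, broad spikes and strong adaptation. Your slices will contain piriform cortex, but your pipette is going into motor cortex. That is neocortex, where G42 is known to label fast-spiking parvalbumin cells. Expect low resistance, narrow spikes and rapid firing with little adaptation. Take the published step range, extend it until the firing rate levels off, and collect your curves.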